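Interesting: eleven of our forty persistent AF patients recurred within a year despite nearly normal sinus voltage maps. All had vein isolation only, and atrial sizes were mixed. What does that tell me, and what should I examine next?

Eleven of forty is 28%, an ordinary one-year recurrence rate after vein isolation for persistent AF, with a confidence interval of roughly 15 to 44%. It tells you that normal sinus voltage doesn't guarantee success, but it doesn't yet show that you missed a hidden substrate.

Vein reconnection is the first explanation to examine, and redo findings are your most informative data. Reconnected veins suggest a durability problem and call for reisolation, whereas recurrence with all veins isolated points elsewhere. Meanwhile, review first-pass isolation and lesion gaps, and read the recurrence ECGs, separating AF from flutter or atrial tachycardia and excluding the blanking period.

Next I'd look at atrial size, since a large atrium can sustain AF with preserved voltage. Compare indexed left atrial volume between the eleven and the other twenty-nine as a continuous measure, adding reservoir strain if you have suitable echoes. Check AF duration, weight, sleep apnoea and alcohol too, and confirm that monitoring and antiarrhythmic use were comparable.

The third possibility is functional disease that sinus mapping conceals, since some tissue loses voltage and conducts slowly only at rates approaching AF. Reanalyse your existing maps, blind to outcome, for median voltage, total activation time, conduction slowing and electrogram duration, because a 0.5 mV cutoff misses diffuse change. In future cases, map before ablation while pacing one site at 600 ms and then 250 ms, if 1:1 capture and blood pressure hold, looking for zones that are low only at the faster rate. Alternatively, add a map with short-coupled extrastimuli, about 30 ms above refractoriness, to expose delay and voltage loss. Whether these zones predict recurrence is uncertain, so check them against your outcomes.

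Finally, there may be triggers outside the veins or right atrial disease. At redo, particularly if the veins are silent, use an isoprenaline challenge and examine the superior vena cava, coronary sinus, posterior wall and right atrium. Small atria with isolated veins would push me towards triggers, and large ones towards diffuse remodelling.

With eleven events, you can support only one or two predictors. I'd prespecify indexed volume and one conduction measure, plot every patient, and treat the rest as exploratory. These results alone don't justify adding empirical lesions at the first procedure.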